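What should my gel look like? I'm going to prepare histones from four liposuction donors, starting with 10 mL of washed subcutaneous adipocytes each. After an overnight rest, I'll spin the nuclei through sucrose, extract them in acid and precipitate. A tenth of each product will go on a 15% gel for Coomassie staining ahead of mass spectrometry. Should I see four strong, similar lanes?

Equal inputs give equal outputs only when the steps between them recover a steady fraction. A procedure that keeps one small fraction and throws away the rest adds its own losses, and its own variability, to whatever the samples contain.

Your nuclear pellet is such a fraction. From adipocytes it can yield little histone, in amounts that differ between tissue samples, so be prepared for weak, uneven lanes. You might blame the donors or the precipitation when neither is at fault. The reason for the shortfall is unsettled, and it may not be equally large with every nuclear protocol.

For stronger lanes, omit the nuclear isolation and deal with the fat after adding acid. Give the drained cells five Dounce strokes in 0.33 M sulfuric acid, spin for 10 minutes at 250 × g, and lift off the oil. Resuspend everything left, rotate for 2 hours at 4°C, clear at 100,000 × g for an hour, and precipitate with 25% trichloroacetic acid. This should give two to three times the protein, putting about 8–14 µg in each lane, with roughly 60–70% of the stain in the histone bands.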